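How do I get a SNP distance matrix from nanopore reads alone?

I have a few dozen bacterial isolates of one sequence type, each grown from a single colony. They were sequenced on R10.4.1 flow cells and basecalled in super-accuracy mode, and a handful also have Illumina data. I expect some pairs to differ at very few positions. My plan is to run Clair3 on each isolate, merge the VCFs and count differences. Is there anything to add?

Best answer: Take candidate sites from a second caller as well as Clair3, then recount the bases at every candidate in every isolate.

Clair3's `--haploid_precise` option discards whatever it labels heterozygous, and some well-supported SNPs get that label. If a SNP is lost in some carriers, a merge that fills gaps with the reference invents differences. If it is lost in all carriers, distances shrink, and rechecking Clair3's own sites cannot recover it. Keeping all heterozygous calls adds far more errors than it fixes.

1. Aim for 100× depth and map to a close, complete reference.
2. Run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
3. Run PACU or BCFtools on the same alignments.
4. Filter each separately, starting near 0.8 allele frequency and choosing quality cutoffs from each score distribution. Quality 30 and frequency 0.9 are too strict.
5. Pool sites across callers and isolates, and recount. Assign N unless both strands show a clear majority.
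6. Investigate disagreements by rerunning Clair3 without the haploid option. Restore heterozygous calls only with support from the second caller and the counts.
7. Keep repeats with unique mapping and normal depth, since blanket masking loses SNPs that long reads resolve.
8. Where recombination matters, run Gubbins and compare what it removes for each caller.

Compare the callers' actual alleles and trees, leaving conflicting branches unresolved. Neither mapping nor assembly always wins, so test both against your Illumina isolates and check borderline clusters with polished assemblies.

The evidence for these losses comes from a few Enterobacterales groups and one Clair3 version, and pooling and rescue have not been benchmarked. Both callers can also share basecalling errors, which makes your Illumina check worthwhile.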